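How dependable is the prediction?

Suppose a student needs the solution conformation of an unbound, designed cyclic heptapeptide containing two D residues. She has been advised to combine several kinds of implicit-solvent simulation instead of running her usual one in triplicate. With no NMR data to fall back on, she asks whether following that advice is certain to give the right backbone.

It is not certain, because a wrong basin that recurs across protocols can still come first. Nevertheless, most peptides of this kind come out near-native, typically about 1 Å in backbone RMSD from experiment. That rivals the best individual protocol without requiring her to know which it is.

Triplicates offer less assurance than they seem to. Agreement is closer within a protocol than between protocols, and all three runs can share a non-native conformation. Different protocols tend to go wrong in different places, so combining them thins out the errors.

She needs four simulations. Two use replica exchange, with Amber96 and Amber14SB respectively, in OBC solvent: eight replicas cover 300–455.5 K for 1 μs each, swapping every 1 ps. Two use simulated tempering, pairing Amber96 with OBC and Amber14SB with GBN2: each lasts 10 μs, with moves every 6 ps among eight temperatures covering 300–500 K.

After trimming the first 10%, she should join equal numbers of 300 K frames, align them, and keep the backbone principal components that account for 80% of the variance. She should then cluster with HDBSCAN and report the most populous cluster's centroid.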